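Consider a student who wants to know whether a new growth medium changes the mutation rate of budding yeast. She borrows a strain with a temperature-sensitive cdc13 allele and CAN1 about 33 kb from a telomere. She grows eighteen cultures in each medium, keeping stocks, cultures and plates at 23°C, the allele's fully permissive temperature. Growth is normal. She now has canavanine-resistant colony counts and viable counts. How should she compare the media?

Counts like these arise because mutations occur at random during growth, and each mutant passes resistance to its descendants. An early event yields many colonies and a late one yields few, so parallel cultures differ widely.

The genotype deserves a moment's thought. At a semi-permissive temperature, a capping mutant can grow normally while some of its cells expose tens of kilobases of hypermutable single-stranded DNA. A reporter at 33 kb would be well within range. But her cells spent the whole experiment under fully permissive conditions, where the cap works and that increase is not expected. She has no reason to move the reporter or apply a correction.

She therefore does the ordinary analysis. For each culture, she divides resistant cells by viable cells, allowing for dilution, to get the frequency f. With N as the final cell number, she solves μ = f/ln(Nμ) for the rate μ. She then compares the two median rates with their 95% confidence intervals, and reads a well-supported difference as an effect of the medium.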